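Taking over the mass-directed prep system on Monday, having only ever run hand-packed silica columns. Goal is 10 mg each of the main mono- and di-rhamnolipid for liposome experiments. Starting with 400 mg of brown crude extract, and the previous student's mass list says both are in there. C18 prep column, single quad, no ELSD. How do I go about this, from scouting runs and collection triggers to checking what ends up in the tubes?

I'd scout analytically, do one small trial injection, then purify in batches. Think of it as silica reversed, with water as the weak solvent and di eluting before its matching mono. Have someone show you the splitter and make-up pump, and check the collection delay with a dye, since a wrong delay sends product to waste.

Scout at about 0.1 mg/mL on matching analytical C18, running 40 to 95% acetonitrile in water over 20 minutes with 0.1% formic acid in both. Scan m/z 300 to 1000 in negative mode, as UV is of little use here. The usual Pseudomonas C10-C10 pair gives deprotonated ions at 503.3 (mono) and 649.4 (di), but confirm these against the inherited list. Overlay the two traces and check that di has its own earlier peak. Mono can give a weak di ion, at least in positive mode, probably by picking up rhamnose in the source, so the list alone doesn't prove you have both. If di appears only under the mono peak, check retention against a di standard before committing the crude, as you may need another source of it. Then flatten the gradient around your peaks, finishing with a strong wash.

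Dissolve the crude in methanol at about 50 mg/mL, filter it, and keep a quarter in reserve. On a 19 to 21 mm column at about 20 mL/min, try 10 mg first, then 30 to 50 mg per run if resolution holds. Trigger on those two masses, each within its own retention window, with thresholds comfortably above baseline, and collect small fractions across each peak. Keep the waste until you've found your product. If triggering is erratic, collect by time, and if brown material fouls the column, clean the rest on a short silica plug.

Check fractions by full-scan analytical LC-MS before pooling, because the trigger ignores anything coeluting. Watch for neighbouring congeners at 475, 529, 531, 621, 675 and 677, and rerun mixed fractions. Some 503 exactly under the di peak, or a little 649 exactly under the mono, may be made in the source. The trial's recovered weights will tell you roughly whether 10 mg each is realistic.

Evaporate the acetonitrile below 40 °C, watching for foaming, then freeze-dry to constant weight in tared vials. Expect films or gums. Finish with stained TLC and proton NMR, since fatty acids, grease and residual formic acid can escape MS and still alter your liposomes. Mono should show one anomeric proton and di two.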